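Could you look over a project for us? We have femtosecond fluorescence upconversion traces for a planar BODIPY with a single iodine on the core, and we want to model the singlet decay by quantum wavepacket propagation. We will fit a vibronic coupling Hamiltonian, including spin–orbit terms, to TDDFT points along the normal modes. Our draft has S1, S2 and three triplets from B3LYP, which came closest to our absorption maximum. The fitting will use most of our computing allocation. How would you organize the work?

Choosing the functional by the absorption band and keeping the nearest triplets is customary, but here it tests mostly ππ* states, which couple by only a few cm⁻¹. Their strong partners are iodine lone-pair nπ* states, about 2 eV above S1, with couplings of hundreds of cm⁻¹ or more. Your draft probably omits them. Simply adding B3LYP roots would exaggerate their mixing, which scales as (coupling/gap)², because B3LYP can put these charge-transfer states over 1 eV too low. A wavepacket model inherits these errors just as trajectories do.

1. Before fitting, run ADC(2) at the ground-state geometry for about ten singlets and ten triplets. Keep adding roots until you see the iodine nπ* states and the lowest πσ* and nσ* excitations into the C–I antibonding orbital.
2. Run your candidates, including M06-2X and BHLYP, with the same triple-zeta basis and iodine pseudopotential. Use the Tamm–Dancoff approximation if your production points will.
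3. Match states by their orbitals. Record energy, order, spin–orbit coupling and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. Values under 0.3 suggest charge transfer. Look for nπ* states as nearly degenerate singlet–triplet pairs around 0.15–0.2.
4. Discard any functional that badly underestimates the nπ* or σ* states. This is the decisive step. Rank the survivors on singlet and triplet energies and ordering. Tolerate an S1 that is 0.4 eV or so too high, and keep B3LYP for a separate absorption calculation.
5. Enlarge the Hamiltonian to include the strongly coupled high states.
6. Check energies and couplings toward the S1 minimum, against ADC(2) if affordable, and along out-of-plane bends, which mix iodine character into the low states and strengthen their coupling.

Support for this approach is narrow, and the functional's effect on crossing times is not established. If you can, parameterize a reduced model with two acceptable functionals and compare both decays with your traces.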